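A virologist naturally assumes that infected cells will look sick. But mild Newcastle disease vaccine strains can infect some cell lines while barely changing their appearance, so counting damaged cultures gives too low a titre.

Likewise, a neuroscientist expects α-synuclein seeds from brain to produce glowing clumps in reporter cells. Real seeds can go unnoticed, possibly because the clumps must also grow faster than the cells divide. Both assays set a second hurdle, and report only what clears it.

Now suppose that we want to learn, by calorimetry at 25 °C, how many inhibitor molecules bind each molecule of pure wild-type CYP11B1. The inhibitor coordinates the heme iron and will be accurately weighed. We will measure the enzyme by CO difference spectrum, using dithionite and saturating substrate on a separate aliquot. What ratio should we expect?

Folded enzyme corresponds to the virus or seed, and the CO peak to the damage or clump. Our second hurdle is accepting an electron. Molecules that fail it escape the count, yet their counterparts in the calorimeter bind inhibitor. Expect an inflated ratio, which might tempt you to propose a second site.

For this enzyme the failure is established: dithionite reduction is partial even at substrate saturation, although the typical shortfall is unknown. So count it without reducing it. Add 400 µM 11-deoxycorticosterone to your aliquot, confirm a complete shift to about 392 nm, and use ε393 = 96 mM⁻¹ cm⁻¹. Alternatively, swap substrate for 5 mM Cymal-5 in the CO assay, verify full conversion in absolute spectra, and keep that detergent out of the calorimeter.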